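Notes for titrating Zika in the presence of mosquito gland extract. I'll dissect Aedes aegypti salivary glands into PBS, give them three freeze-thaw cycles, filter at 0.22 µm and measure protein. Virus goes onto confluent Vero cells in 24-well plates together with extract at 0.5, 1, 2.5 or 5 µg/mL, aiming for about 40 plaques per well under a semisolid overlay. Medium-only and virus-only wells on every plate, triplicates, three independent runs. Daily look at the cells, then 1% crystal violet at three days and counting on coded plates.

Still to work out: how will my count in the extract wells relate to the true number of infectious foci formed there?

Let's start with what a plaque assay needs. It was built for viruses that kill cells in an otherwise healthy monolayer, with an overlay keeping spread local, so that each focus leaves one visible hole. Zika on Vero cells fits that description. We need to decide whether adding gland extract changes it.

Could the extract make holes itself? It contains enzymes and other active proteins, and we have no extract-only wells. But we are adding at most 5 µg/mL of filtered protein, a small dose for a confluent monolayer, particularly if the medium contains serum. To inflate a count of 40 appreciably, it would have to produce several discrete, plaque-like clearings per well. A soluble toxic substance would more likely cause general rounding, thinning or peeling, which we should notice in the daily checks. An extract-only well at the top dose is cheap reassurance, but false plaques are unlikely.

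Next, could we miss real foci? Crystal violet shows cell loss, and three days is on the early side for some Zika strains, so the slowest foci may not have cleared. The virus-only wells will tell us whether plaques are distinct or still pinpoints needing another day or two. This would distort the comparison only if the extract appreciably changed plaque development, which we have no particular reason to assume. Merging also loses a few: with 40 plaques about 1 mm across in a well of about 190 mm², a rough estimate is 5 to 10%, and less if they are smaller.

So we should expect the count in the extract wells to track the true number of foci, approximately one for one with a modest undercount, much as in the virus-only wells. Provided that plaques are distinct and the surrounding monolayer is intact, we can compare the counts directly without a correction for the extract.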